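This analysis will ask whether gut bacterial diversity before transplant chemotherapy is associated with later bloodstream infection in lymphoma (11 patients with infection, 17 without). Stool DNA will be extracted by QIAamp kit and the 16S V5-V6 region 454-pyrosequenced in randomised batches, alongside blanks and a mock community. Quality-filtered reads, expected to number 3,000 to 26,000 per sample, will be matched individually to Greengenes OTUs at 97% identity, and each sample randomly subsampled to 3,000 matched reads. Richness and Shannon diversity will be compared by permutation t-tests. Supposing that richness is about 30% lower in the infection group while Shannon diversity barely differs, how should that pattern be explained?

Richness counts every detected OTU equally, whereas Shannon diversity weights OTUs by abundance and responds little to rare ones. Losing many scarce OTUs can therefore lower richness substantially while leaving Shannon diversity almost unchanged.

The roughly ninefold range in sequencing depth could distort richness if deeper samples retained an advantage after subsampling. Here they do not. Each read is matched independently to a fixed reference, so its assignment does not depend on how many other reads were obtained. Drawing 3,000 matched reads afterwards puts every sample on the same footing, and randomised batches guard against technical differences lining up with infection status.

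Provided the permutation test supports the richness difference, the pattern will be read as a thinner tail of low-abundance taxa, with broadly similar diversity among the dominant organisms. Patients who later developed bloodstream infection would have had about 30% fewer detectable OTUs before chemotherapy, mainly because rare community members were absent or too scarce to appear in 3,000 reads.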